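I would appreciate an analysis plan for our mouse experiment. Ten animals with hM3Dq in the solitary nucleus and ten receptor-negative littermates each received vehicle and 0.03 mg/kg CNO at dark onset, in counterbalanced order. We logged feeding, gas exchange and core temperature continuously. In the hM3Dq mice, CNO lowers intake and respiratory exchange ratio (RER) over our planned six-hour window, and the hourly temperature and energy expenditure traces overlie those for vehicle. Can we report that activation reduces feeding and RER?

Yes, subject to the ordinary crossover analysis. Such results become hard to interpret when strong activation, often at around 1 mg/kg, sends mice into a torpor-like state that drags feeding and RER down with the rest of metabolism. That state involves cooling and reduced expenditure. Your mice maintain both hour by hour at the dose you used, so you can proceed with the data you have.

1. Check the records for spilled food, hopper faults and gas sensor errors, using the same exclusion rules for every session.
2. Sum each mouse's intake over the planned six hours. Calculate RER as VCO2/VO2 and average it over the same period, giving one value per mouse per treatment.
3. For each outcome, fit a mixed model with treatment, receptor group, their interaction and session as fixed effects, and mouse as a random effect. The interaction tests whether CNO does more in hM3Dq mice than in their littermates.
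4. Report the CNO-minus-vehicle difference in each group with its 95% confidence interval, and plot the paired values for individual animals.
5. Show the time courses of intake, RER, expenditure and temperature. State the dose, injection time, sex and room temperature, and include the usual histological confirmation of targeting.

If the estimates support the pattern you describe, write that activating these neurons reduced food intake and RER without a detectable change in energy expenditure or body temperature.

The lower RER means that fat supplied a larger share of the fuel, which is expected when an animal eats less. Your proposed statement makes no claim that the two effects are independent, so it needs no further experiment.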